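How much of a result belongs to the readout? Today I read that rapamycin, given to antigen-presenting cells, can reduce the interferon made by T cells added afterwards. That resembles impaired antigen processing, except that peptide needing no processing is affected too. Drug carryover or generally poorer stimulation might be responsible.

Yeast offer the opposite error. Mating pheromone can make cells accumulate more fluorescent reporter even from promoters it doesn't regulate, for reasons unknown, so a repressed promoter may look unaffected. Both methods rely on living cells to produce the evidence, and both treatments change how much evidence gets produced.

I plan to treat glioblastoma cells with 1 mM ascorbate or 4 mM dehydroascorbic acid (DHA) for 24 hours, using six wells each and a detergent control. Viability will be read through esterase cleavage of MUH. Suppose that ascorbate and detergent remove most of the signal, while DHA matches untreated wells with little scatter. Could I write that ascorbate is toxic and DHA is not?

Cell number is my counterpart to processing or promoter activity, and cleaved MUH is my interferon or fluorescent protein. The yeast pattern is the one that would hurt me, since more signal from each cell could disguise there being fewer. Nobody should assume that mechanism for DHA without testing it, but none of my controls excludes it. They show only that the assay is precise and detects other injuries.

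My instinct would be to confirm the dramatic ascorbate drop, yet it's the uneventful DHA result that needs confirming. In glioblastoma cells, MUH and sulforhodamine B (SRB) protein staining agree about ascorbate, whereas DHA can cut SRB by up to about half with hardly any change in MUH. Counts support a real effect.

With MUH alone, I could write only that it detected no change and may miss DHA's effect. To say more, I'll fix the same wells in cold 10% trichloroacetic acid for 30 minutes, stain with SRB, and count parallel wells. If both fall, I'll describe DHA as active but weaker than ascorbate.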